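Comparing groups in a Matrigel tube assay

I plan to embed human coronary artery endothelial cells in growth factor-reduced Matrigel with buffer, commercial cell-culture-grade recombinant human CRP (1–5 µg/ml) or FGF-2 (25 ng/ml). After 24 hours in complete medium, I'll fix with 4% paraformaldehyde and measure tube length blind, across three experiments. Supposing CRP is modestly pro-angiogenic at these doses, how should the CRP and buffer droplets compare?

Growth factor-reduced Matrigel lowers background stimulation, but complete medium still supports some cord formation, so the buffer droplets should contain short, partly connected structures. A modestly pro-angiogenic protein should add to that baseline.

Endotoxin comes to mind with any recombinant protein, since it can activate endothelial cells. Cell-culture-grade material is typically specified below about 0.1–1 EU/µg, which at the top dose means at most roughly 0.05–0.5 ng/ml. Such traces might cause slight inflammatory signalling, but are unlikely to drive much tube growth over complete medium. To erase the predicted difference they would have to inhibit tube formation, which is less plausible still at that level.

The CRP droplets should therefore show modestly greater total tube length than buffer, with longer, better connected cords and probably the clearest increase at 5 µg/ml. The difference at 1 µg/ml may be too small to resolve in three experiments. FGF-2 should give a clear increase, probably larger than that with CRP.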